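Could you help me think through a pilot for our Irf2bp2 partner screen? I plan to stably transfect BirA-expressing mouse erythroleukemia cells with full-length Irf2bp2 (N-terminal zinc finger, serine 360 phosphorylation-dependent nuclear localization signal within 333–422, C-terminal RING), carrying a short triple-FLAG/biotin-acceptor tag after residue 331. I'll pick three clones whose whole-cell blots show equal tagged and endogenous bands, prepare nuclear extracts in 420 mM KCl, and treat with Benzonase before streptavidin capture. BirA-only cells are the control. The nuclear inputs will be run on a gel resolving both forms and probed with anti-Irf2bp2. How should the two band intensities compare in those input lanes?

A nuclear localization signal of this kind is a short basic motif that importins bind as an extended peptide. It needs to be exposed and, in Irf2bp2, phosphorylated at serine 360, but it generally tolerates changes in the surrounding sequence. The folded zinc finger and RING domains lie at the ends of the protein, well away from your insertion.

An insertion after residue 331 does look close to a signal mapped within 333–422. To hinder import, though, it would have to disrupt or mask the basic motif, or prevent phosphorylation. Yours leaves that whole interval intact and sits nearly 30 residues from serine 360, well beyond the few flanking residues that a kinase's active site reads. A short, flexible FLAG/biotin-acceptor tag is unlikely to obstruct either step from there.

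Both forms should therefore enter the nucleus similarly, and with their interaction domains intact, they should be extracted similarly by 420 mM KCl. Benzonase treats them alike, and the inputs are taken before streptavidin enriches the tagged form. Using the same antibody as for the whole-cell blots also carries over any difference in detection.

Expect two bands of roughly equal intensity in each of the three clones, mirroring the whole-cell ratio, with the tagged form running several kilodaltons above the endogenous one. The BirA-only input should show just the endogenous band.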